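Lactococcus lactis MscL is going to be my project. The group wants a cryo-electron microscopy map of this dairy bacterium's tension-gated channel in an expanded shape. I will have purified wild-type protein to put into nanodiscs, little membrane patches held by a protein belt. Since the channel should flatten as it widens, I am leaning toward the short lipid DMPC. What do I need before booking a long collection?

I need evidence that my lipid gives expansion. With E. coli MscL in nanodiscs, DMPC and DOPC leave the channel closed, while the long, saturated lipid DSPC produces flattened, partly expanded states. That is not established for the Lactococcus protein, but if it behaves alike, my plan would buy a closed map.

I will therefore prepare DSPC discs alongside DOPC discs, my intended closed control, and compare averaged side views from brief sessions. If only the DSPC channels flatten, they get the long booking.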